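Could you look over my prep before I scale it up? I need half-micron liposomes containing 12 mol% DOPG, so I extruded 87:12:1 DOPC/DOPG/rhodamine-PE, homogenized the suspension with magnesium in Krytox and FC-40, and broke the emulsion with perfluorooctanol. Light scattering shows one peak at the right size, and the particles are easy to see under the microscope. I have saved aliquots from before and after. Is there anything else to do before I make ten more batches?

Yes, send both aliquots for LC-MS with internal standards. Your size peak suggests good fusion, but the product may be near 30% DOPG. Passing through the emulsion is selective, and DOPC and dye survive it roughly a third as well as DOPG.

1. Calculate the after/before ratio of standardized signals for each lipid. Divide each ratio by DOPG's to get r.
2. Divide each target percentage by its r, then rescale the results to total 100%. If r is one third for DOPC and dye, your new recipe is 94.6:4.3:1.1.
3. Try 3%, 4.5% and 7% DOPG with your mixing conditions unchanged. This correction is an extrapolation, and retention could vary with the recipe.
4. Track particle numbers, because halving the starting DOPG can cost about half the vesicles.
5. Reanalyze the products and scale up the closest. Its zeta potential should resemble that of extruded 12% DOPG liposomes in identical buffer, although residual surfactant or magnesium can interfere.

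If having exactly 12% matters more than the diameter, simply use extruded liposomes.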